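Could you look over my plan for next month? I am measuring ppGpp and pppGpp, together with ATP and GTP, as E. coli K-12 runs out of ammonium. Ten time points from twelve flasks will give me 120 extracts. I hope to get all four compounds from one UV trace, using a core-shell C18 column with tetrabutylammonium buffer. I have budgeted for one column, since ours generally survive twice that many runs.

First, spike trial extracts at realistic concentrations. Even well-maintained C18 may miss pppGpp or basal ppGpp, so budget for a strong anion-exchange column too.

Second, expect that ppGpp may split and read low by injection 30–50, probably from divalent metals that solvent cleaning leaves behind. If your column accepts pH 8, wash with 50 mM EDTA, pH 8.0, initially every 20–25 injections. Use 5% acetonitrile on either side to prevent precipitation, then restore the tetrabutylammonium coating.

Finally, onset varies, so run ppGpp standard every ten injections and wash sooner if it broadens.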